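A virologist using a fluorescent reporter naturally assumes that infected cells glow. Yet when the virus fuses and kills cells, they go dark, some while still attached. The most advanced infections get scored as no infection.

A haematologist can be caught too. Some analysers recognise neutrophils by an enzyme that they release during even gentle isolation, so depleted neutrophils get counted as monocytes. Both measurements overlook the cells most changed by their experience.

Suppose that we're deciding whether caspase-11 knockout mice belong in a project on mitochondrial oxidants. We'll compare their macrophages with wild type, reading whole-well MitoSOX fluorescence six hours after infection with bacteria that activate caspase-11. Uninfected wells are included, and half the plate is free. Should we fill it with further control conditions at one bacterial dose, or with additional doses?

Notice that our treatment injures one group preferentially, and injury that erases signal makes that group's response look small. Caspase-11 opens gasdermin D pores, and wild-type cells rupture. Like the dark infected cells and depleted neutrophils, they go uncounted, so we might reject a useful knockout. More doses would leave that ambiguity.

Choose the controls. Since another stain can't retrieve a burst cell's signal, run every condition with and without 5 mM glycine, from an hour before infection through reading. Glycine prevents rupture but leaves the pores working. Confirm that it equalises release of the lysis marker lactate dehydrogenase between genotypes, then look for higher wild-type fluorescence in the protected wells.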